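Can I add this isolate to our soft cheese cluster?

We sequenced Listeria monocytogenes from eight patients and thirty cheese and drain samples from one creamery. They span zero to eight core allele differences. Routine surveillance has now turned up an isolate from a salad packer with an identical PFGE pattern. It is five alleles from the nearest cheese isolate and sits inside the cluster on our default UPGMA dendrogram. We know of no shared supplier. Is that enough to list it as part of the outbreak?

Best answer: Not yet. Unconnected businesses can harbor the same lineage, so a stranger may be five alleles away while real members are eight apart. Your dendrogram adds little reassurance, because UPGMA assumes a uniform rate of change and can join that stranger before your more divergent members.

Rebuild the tree by neighbor joining, which allows rates to differ. Use summary calls (assembly-based plus assembly-free) or assembly-based calls, with missing loci ignored pairwise. Don't rely on assembly-free core calls alone. Add unrelated PFGE matches, and root on an isolate of the same sequence type with a different pattern.

Does the salad isolate fall within the clade of creamery isolates and linked patients, or do they all share variants it lacks? Whichever you find, confirm it with whole-genome MLST or a SNP phylogeny, reading the branching because SNP distances can overlap too. Then weigh the traceback.

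Nobody can promise that neighbor joining always resolves this, so see whether your known unrelated isolates stay outside.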